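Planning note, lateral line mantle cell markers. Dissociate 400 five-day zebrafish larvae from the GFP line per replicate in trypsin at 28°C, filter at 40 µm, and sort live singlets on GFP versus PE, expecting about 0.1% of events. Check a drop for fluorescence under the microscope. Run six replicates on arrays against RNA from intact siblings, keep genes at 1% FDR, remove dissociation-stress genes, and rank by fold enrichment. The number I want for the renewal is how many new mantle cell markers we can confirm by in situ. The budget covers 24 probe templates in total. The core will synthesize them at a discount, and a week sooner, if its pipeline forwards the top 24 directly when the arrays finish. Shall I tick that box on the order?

Automatic forwarding is worthwhile if the top 24 array entries are likely to be the 24 best candidates for new markers. Statistical noise is no strong objection, given six replicates and a 1% FDR. The sorted cells experience warm trypsin while the reference larvae do not, but the stress filter addresses the most obvious consequence, provided it runs before forwarding. Sorting GFP against PE should reject most autofluorescent cells, and the live singlet gate limits debris and attached neighbours.

The sorted sample has also been selected for release by trypsin, passage through a filter and expression of the transgene, none of which is identical to being a mantle cell. With targets at only 0.1% of events, slight carryover of readily released skin cells could make up an appreciable share of the collection. Any other tissue expressing GFP would be collected as well. A fluorescent drop confirms that cells are green, but does not establish their identity.

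Would that reach the top of the list? Modest contamination by an abundant cell type probably would not, since its transcripts are also plentiful in whole larvae. A rare population sorted alongside mantle cells is different. Its specific transcripts are scarce in the reference, so they could show very large enrichment in all six replicates and pass the stress filter. Neighbouring neuromast cells with some GFP would be one possible source. This remains a risk, and the note gives no basis for predicting how many probes it would cost.

Even a perfectly pure sort leaves a simpler problem. Known mantle cell markers should rank highly, and nothing in the stated pipeline removes them. Each would consume one of only 24 templates without adding a new marker to the renewal. The discount and the week saved would be poor compensation for several such slots.

The box should stay unticked, a choice that can be made with fairly high confidence. Before ordering, review the ranked list against existing expression annotations, replacing known mantle markers and genes characteristic of other cell types with the next best candidates.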